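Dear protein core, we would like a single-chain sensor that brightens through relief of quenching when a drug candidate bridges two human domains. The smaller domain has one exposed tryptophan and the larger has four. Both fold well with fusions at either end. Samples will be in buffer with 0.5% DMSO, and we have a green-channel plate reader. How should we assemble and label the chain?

Thank you for the details. Misfolding is the usual fear with a new fusion, but your domains tolerate attachments at either end, so it needn't dictate the layout.

What does bear on it is that the quenchers are unevenly shared between the two halves. Short-range quenching depends on which half is beside the fluorophore. It is also worth having only if the ligand can switch it off, so the darkest starting protein need not be the best sensor.

Leading with your smaller domain would probably give the drug less quenching to relieve. Adding a linker dye, as some antibody sensors do, might darken the protein whether or not drug is present. That is a possible reason why it lowers the response of rapamycin sensors. Either choice could make a good bridging compound look unimpressive, although we are extrapolating from a single domain pair.

We suggest starting with one N-terminal dye and the larger, tryptophan-rich domain immediately after it. We would incorporate ATTO520 at an amber codon in a short tag, then add an eight-residue flexible spacer, the larger domain, a dye-free linker of fifteen residues, the smaller domain and a purification tag. If your budget permits, we will make the opposite order too, also with one dye. Comparing their brightening at saturating drug, each against a 0.5% DMSO control, should show whether the preference holds for your pair.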